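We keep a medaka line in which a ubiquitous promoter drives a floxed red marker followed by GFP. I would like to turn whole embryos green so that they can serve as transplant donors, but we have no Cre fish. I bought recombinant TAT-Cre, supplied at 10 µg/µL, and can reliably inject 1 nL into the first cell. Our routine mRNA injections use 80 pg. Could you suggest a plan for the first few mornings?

Most people would start with their familiar 80 pg, but that is likely to leave your embryos red. An mRNA is translated many times over, whereas injected protein is never topped up, which probably explains why much more is needed.

In zebrafish, the working dose is about 1 ng, leaving roughly two thirds of carriers healthy and fully switched. Half that gives mainly mosaics, and 10 ng costs about half the embryos. Those figures are not established for medaka, so compare 0.5, 1, 2 and 5 ng.

Concentration in µg/µL equals dose in ng divided by volume in nL. For your 1 nL, dilute the stock 20-, 10-, 5- and 2-fold in ultrapure water, on ice, that morning. Inject into the cell itself, and keep uninjected and mock-injected siblings.

Once the inherited red protein has had time to fade, look for even green with no red remaining. For each dose, multiply the healthy fraction by the fraction of healthy embryos fully switched, and adopt the dose with the highest product.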